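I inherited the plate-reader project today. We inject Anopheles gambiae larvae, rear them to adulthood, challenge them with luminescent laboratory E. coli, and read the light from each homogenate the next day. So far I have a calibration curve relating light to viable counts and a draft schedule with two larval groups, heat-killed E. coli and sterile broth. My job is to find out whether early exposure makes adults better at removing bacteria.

My worry is that both groups will glow alike. The stimulus apparently has to outlast metamorphosis, and killed cells may achieve no more than wounding. I'll make live, nonluminescent E. coli the main larval treatment, at about 34,000 colony-forming units each, so carryover adds no light. That should lower adult loads by over half. I'll keep untreated, broth and killed groups, add undegradable microspheres, and plate unchallenged adults for carryover. Persistence is unproven, but if beads protect while killed cells fail, I'll have support for it here.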